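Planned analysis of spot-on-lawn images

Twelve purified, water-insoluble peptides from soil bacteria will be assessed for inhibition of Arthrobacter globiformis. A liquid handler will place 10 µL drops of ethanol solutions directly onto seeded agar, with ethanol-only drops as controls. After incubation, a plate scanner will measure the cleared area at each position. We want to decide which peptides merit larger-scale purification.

The conventional first pass would use one concentrated drop per peptide. That could discard a hit, because a hydrophobic peptide's zone may vanish at ten times its best dose instead of leveling off.

Each peptide will therefore be spotted at 0.01, 0.1, 1, 10 and 100 µg. Reproducible clearing beyond the ethanol control at any dose will count, even if stronger drops are blank. Twofold series will then define the lower boundary, optimum and upper boundary. The sparse evidence for this behavior comes from wells, so we will inspect each complete dose plot before fitting anything.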